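A coral that keeps its colour and survives in the solvent dimethylformamide is easily judged unstressed. Yet Montipora digitata can eject its digestive filaments, by an unknown mechanism, at doses far too low to bleach it. A test that waits for bleaching or death overlooks that distress.

In microscopy, a protein's recruitment to mitochondria is often scored by the overlap of two colours. Some proteins arrive and settle next to their target, leaving the score unchanged. Both tests count a response only if it meets a further condition, so both underestimate how often responses occur.

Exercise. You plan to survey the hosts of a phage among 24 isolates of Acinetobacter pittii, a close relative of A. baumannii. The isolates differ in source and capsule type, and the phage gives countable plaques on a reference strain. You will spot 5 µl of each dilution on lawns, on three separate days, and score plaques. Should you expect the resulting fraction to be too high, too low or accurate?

Solution. Replication corresponds to the stress or the recruitment, and a visible plaque to the bleaching or the overlap. Hosts that permit the first without the second will be labelled resistant on all three days, so suspect a fraction that is too low.

The analogy cannot say which test would do better. It is a particular, unexplained fact about A. baumannii that phages can multiply in broth on strains whose lawns show nothing, or clearing without plaques. For A. pittii, this needs checking.

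Dilute each plaqueless isolate 1:100 from overnight culture into 6 ml LB, in triplicate, with about 10^4 PFU/ml. Shake for three days, transferring 1:100 daily, beside known-host, phage-only and bacteria-only controls. Titre filtrates on the reference strain, because a culture can grow normally while releasing phage. The input alone falls to about 1 PFU/ml, whereas an overlooked host should keep it above a spot's detection limit of 200 PFU/ml.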